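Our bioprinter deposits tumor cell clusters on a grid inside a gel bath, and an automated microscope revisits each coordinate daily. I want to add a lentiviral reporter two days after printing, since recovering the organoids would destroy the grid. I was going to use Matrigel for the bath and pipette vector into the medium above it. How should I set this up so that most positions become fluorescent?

Change the bath, because set Matrigel will leave almost every position unlabeled. Mix it 1:1 at 4 °C with packed 0.5 wt% alginate microgels, print near the surface and set at 37 °C for 5–10 minutes. Then add vector on your schedule. Despite bulk alginate's reputation for tiny pores, this composite lets lentivirus reach embedded organoids. Plan on roughly 80–90% becoming positive, though not necessarily in every cell. That expectation rests on one organoid type and reporter, so first pilot your dose alongside pure Matrigel, suspension-transduced and vector-free controls.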